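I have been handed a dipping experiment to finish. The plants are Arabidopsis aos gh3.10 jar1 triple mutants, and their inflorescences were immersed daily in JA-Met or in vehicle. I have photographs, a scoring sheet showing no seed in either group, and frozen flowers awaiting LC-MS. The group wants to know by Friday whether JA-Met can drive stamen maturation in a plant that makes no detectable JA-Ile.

A quick "no" from me would blame the molecule for what may be a failure of the dip. JA-Ile itself can leave this mutant sterile despite dipping or a dose of 1 mM, and spraying it is essentially useless even in plain aos.

Could the frozen flowers settle it? No, because abundant JA-Met or its metabolites might lie entirely outside the responsive anthers. Adding methyl jasmonate would not settle it either. It rescues aos reliably, unlike free jasmonic acid, but it is volatile and says little about how a conjugate travels. In the triple mutant I should expect even that rescue to be weak.

So I first need a route by which JA-Ile repeatedly gives seed. I will try introducing it into closed buds, using at least six plants per group in both genotypes, alongside vehicle and separately housed methyl jasmonate controls. That is exploratory, since the barrier is inferred from scant evidence. If it works, JA-Met gets identical handling. On Friday I will report that the question is still open.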